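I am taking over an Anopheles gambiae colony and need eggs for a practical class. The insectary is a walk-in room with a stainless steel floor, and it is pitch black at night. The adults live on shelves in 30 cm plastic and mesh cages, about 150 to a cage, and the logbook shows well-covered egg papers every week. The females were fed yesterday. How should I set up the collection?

Put a dish of wet filter paper in each cage two to three days after the meal, and leave it overnight in the normal darkness. Remove the papers in the morning and keep them moist until you transfer the eggs to larval trays. A dim lamp on the dish is useful when females fly loose in a large cage with a reflective floor, where they often lay on the metal. Yours are in small cages that already yield well, and they cannot reach the steel, so no lamp is needed.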